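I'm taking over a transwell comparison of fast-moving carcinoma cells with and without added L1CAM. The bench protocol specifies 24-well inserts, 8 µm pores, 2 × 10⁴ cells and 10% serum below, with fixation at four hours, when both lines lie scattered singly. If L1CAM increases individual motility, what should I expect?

These lines may differ in adhesion as well as speed, and a readout sensitive to two traits can pass one off as the other. Merged land cover maps do this when disagreement among their sources lowers a forest score and a species appears to shun forest. In a long, crowded transwell, extra L1CAM can make faster cells look slower, probably because they cling together on top.

That requires neighbours within reach and time to gather. At roughly 15 µm across, my cells will cover only a tenth of the 0.33 cm² membrane, and they are still single at fixation. These are the conditions under which the count reflects individual movement. I'll follow the protocol as written and expect more L1CAM cells underneath if the hypothesis is right.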